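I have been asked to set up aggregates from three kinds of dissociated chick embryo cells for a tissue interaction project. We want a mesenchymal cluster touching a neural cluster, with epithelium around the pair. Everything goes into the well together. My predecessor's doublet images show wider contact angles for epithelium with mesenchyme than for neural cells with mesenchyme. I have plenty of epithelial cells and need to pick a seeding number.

I could use lots for a good coat, but those angles suggest that epithelium will beat neural cells to the mesenchymal surface. Given enough cells, it could wrap the mesenchyme alone. I need it too scarce to do that during sorting. I'll vary epithelial number with the others fixed, then choose a dose giving early neural–mesenchymal contact and later coverage of both. This reasoning comes from mouse stem cell aggregates, where labs' results are mixed, so I'll check early and late stains before trusting it in chick.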